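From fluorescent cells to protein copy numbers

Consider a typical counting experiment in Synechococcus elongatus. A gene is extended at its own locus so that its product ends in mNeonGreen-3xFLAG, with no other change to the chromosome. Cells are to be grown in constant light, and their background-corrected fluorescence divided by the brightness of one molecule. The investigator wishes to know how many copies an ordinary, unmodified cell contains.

It is tempting to equate the two numbers, since the gene keeps its promoter and position. Yet for a number of proteins, including the Calvin cycle enzymes Prk and Gap2, such cells contain only about half the wild-type amount. The insertion is probably responsible, although the mechanism remains unsettled. Across proteins, fluorescence still rises broadly with native abundance, but it would do so even if every value were halved. How much of the proteome is affected is an open question, so allow for a loss with any protein tagged this way.

First, choose the right line. Every chromosome copy must be tagged, and the selection cassette must be gone. Lines that keep a cassette containing a second mNeonGreen and an added terminator are generally brighter, and that extra light may not represent the fusion.

Second, grow replicate cultures of the tagged line and wild type under identical conditions.

Third, compare the protein's abundance by blotting a dilution series of each extract with an antibody to the native protein. Without an antibody, use mass spectrometry of peptides that occur in both versions.

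Fourth, normalize to total protein. A binding partner is unsuitable: tagging either Prk or Gap2 also lowers the other, so using one as the reference for the other would conceal the loss.

Fifth, calculate the ratio and apply it:

r = tagged abundance / wild-type abundance

Native copies = tagged copies / r

When r is near one, leave the count alone.

Often an estimate is needed before this comparison can be made. For a fully segregated, markerless line with this tag in constant light, a decrease is likelier than an increase, and doubling is a reasonable start. This shortcut does not carry over to other species, tags, tag positions or growth regimes, where r must be measured. In the present experiment, a count of 6,000 would be written down as provisionally 12,000, with a range from 6,000 to well above 12,000, and replaced by 6,000/r for any conclusion that demands accuracy.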